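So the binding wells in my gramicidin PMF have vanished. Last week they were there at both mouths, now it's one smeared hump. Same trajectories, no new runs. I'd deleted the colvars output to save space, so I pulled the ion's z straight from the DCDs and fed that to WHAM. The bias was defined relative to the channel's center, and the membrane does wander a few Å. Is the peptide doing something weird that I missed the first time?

Your peptide is almost certainly fine. The bias acted on z relative to the channel, but you gave WHAM absolute z, so a few Å of drift smeared out the wells.

For each frame, subtract the channel's center from the ion's z, using exactly the atoms and weighting in your Colvars config. Make the dimer whole first, apply the minimum-image convention and check the sign. Rerun WHAM with the original centers and force constants.

Try one window first: its histogram should narrow and sit near the restraint center. The wells should then return, though perhaps noisier because DCDs are usually saved less often. If so, widen the bins slightly. Gzip the recovered series and keep them with the config, as they're tiny beside the trajectories.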